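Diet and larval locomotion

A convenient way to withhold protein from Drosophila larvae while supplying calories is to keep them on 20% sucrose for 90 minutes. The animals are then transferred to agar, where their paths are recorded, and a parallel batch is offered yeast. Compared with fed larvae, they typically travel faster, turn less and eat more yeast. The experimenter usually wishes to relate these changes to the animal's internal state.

Each change requires its own rescue test, because the treatment creates two needs. The solution is concentrated enough (0.58 M) to withdraw water, and drinking approximately doubles. A raised appetite for yeast therefore cannot establish why the animals move faster.

The essential control restores water while still withholding protein. Place treated larvae on plain water for 15 minutes, then compare their paths with those of fed larvae and larvae remaining on sucrose. Washes must be short and uniform, or they may act as a rescue themselves. Crawling ordinarily returns to near the fed level, which implicates water balance. A residual difference may be nutritional.

To interpret feeding, supply complete food containing the same concentration of sucrose. Yeast intake stays normal, which attributes that appetite to the lack of protein. Include larvae starved on wet paper as well. These speed up without drinking more, and recover after 15 minutes of refeeding.

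Dehydration is inferred from these tests, and other contributions remain possible. Repeat the rescue for other behaviors, concentrations, durations or life stages.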